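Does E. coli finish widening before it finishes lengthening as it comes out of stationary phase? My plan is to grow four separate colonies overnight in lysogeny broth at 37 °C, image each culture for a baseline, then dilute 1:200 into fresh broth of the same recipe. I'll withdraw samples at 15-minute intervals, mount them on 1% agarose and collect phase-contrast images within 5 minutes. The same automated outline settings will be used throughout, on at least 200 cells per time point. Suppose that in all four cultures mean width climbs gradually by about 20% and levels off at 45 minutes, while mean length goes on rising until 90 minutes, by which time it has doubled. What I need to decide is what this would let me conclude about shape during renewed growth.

The baseline cells sit in spent broth and the later cells in fresh broth, so growth is not the only difference between them. A change in osmolality could swell or shrink cells on transfer. To explain the result, however, it would have to produce a gradual 20% widening over 45 minutes. Passive water movement takes seconds to a few minutes, and the modest difference between these broths should alter the width of a walled cell by a few percent at most, as a rough estimate. It could offset the baseline slightly, but would not create two plateaus 45 minutes apart.

Identical outline settings also do not guarantee identical errors, because phase-contrast edges depend on cell width and density. Such bias could affect the exact percentage, especially for the small stationary cells. Hiding continued widening would require an opposing drift that closely cancelled it from 45 to 90 minutes in every culture, which is unlikely. Likewise, growth during five minutes on the pad shifts both measurements together and is short compared with the gap.

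The result would therefore support the conclusion that, under these conditions, mean width reaches its new level about 45 minutes before mean length does, with each time resolved to roughly one sampling interval. Cells initially enlarge in both dimensions and then become more slender at constant width. This describes the population: the length plateau reflects division balancing elongation, while individual cells keep elongating.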